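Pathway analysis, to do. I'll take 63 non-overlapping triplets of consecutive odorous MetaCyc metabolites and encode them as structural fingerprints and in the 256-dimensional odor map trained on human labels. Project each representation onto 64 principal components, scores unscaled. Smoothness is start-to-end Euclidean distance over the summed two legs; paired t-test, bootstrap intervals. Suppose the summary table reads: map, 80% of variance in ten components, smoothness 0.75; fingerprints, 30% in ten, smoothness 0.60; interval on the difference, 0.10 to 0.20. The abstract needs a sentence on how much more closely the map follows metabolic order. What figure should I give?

Each metabolite undergoes two successive edits, and your ratio asks whether the second carries it onward or back towards its start. Since you encode fixed structures, nothing changes while it awaits measurement, but the two spaces could describe its journey differently.

Could the map's fewer effective dimensions straighten that journey by themselves? Three unrelated points score about 0.50 in many dimensions, roughly 0.51 in ten, and only around 0.6 on a line. Fewer dimensions allow more straight paths, but also more reversals. With your variance spectra, I would expect a baseline difference of a few hundredths at most, well short of 0.15. Shuffling the order within triplets would show this cheaply.

Step size matters to the wording. A molecule turning through a right angle scores 0.71 with equal legs and about 0.75 when one is twice the other. Your result therefore supports less doubling back in the map, without implying nearly straight pathways.

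Give the absolute difference of 0.15: "Across 63 metabolic triplets, paths were smoother in the odor map than in fingerprint space (0.75 versus 0.60; difference 0.15, bootstrap interval 0.10 to 0.20)." Avoid "25% more closely", because an absence of order does not score zero.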